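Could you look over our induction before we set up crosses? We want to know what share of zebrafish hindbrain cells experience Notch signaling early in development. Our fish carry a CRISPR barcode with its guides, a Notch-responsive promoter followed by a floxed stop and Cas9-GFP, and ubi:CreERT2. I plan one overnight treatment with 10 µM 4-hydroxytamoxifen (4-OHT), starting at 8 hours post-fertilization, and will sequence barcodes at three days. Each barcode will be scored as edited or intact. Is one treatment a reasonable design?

Yes, go ahead with one treatment. The thing to check in a design like this is what drives CreERT2. When it comes from a heat-shock promoter, each shock probably supplies it only briefly, so one shock or a few widely spaced ones can leave most barcodes intact. Those lines call for an early shock followed by 16 short thermocycler pulses in 4-OHT.

Your driver is ubi, which expresses CreERT2 continuously. The recombinase is available throughout the drug exposure, so there is no brief supply for heat pulses to renew. Use the ordinary procedure.

1. At 8 hours post-fertilization, put embryos in dishes of 10 µM 4-OHT in embryo medium. Put some siblings in the matching concentration of solvent alone.
2. Incubate both groups overnight at 28.5°C, protected from light.
3. In the morning, wash them several times and return them to fresh medium.
4. Once GFP is visible, select the fluorescent embryos from the treated group. Identify carriers among the controls by their transgene markers or by genotyping.
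5. At three days, dissect the hindbrains and amplify the barcodes. Look for shifted bands in the treated fish. The solvent controls should be unedited, and any editing there points to a leaky switch.
6. Sequence the products, keeping short amplicons during cleanup. Report the edited fraction for each fish together with the fraction that could not be mapped.
7. Test specificity in another group by inhibiting Notch throughout induction, since a brief early block may not reduce editing. A tissue where the promoter is largely inactive should also show little editing.
8. Keep some larvae through day six to follow survival and GFP, which gives you an estimate of the recording window.

Identical edits can arise independently, but that does no harm to your edited-or-intact score.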